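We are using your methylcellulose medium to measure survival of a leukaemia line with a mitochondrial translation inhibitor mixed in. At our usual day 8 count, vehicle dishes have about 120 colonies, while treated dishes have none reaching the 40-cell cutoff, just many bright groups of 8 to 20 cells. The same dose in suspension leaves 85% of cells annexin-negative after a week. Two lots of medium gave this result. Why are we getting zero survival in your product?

Your treated cells are most likely alive but dividing too slowly to reach the cutoff by day 8. Bright groups of 8 to 20 cells represent three to four divisions, while 40 cells takes just over five. Mitochondrial translation inhibitors often allow a few divisions before existing respiratory complexes are diluted out and growth slows or stops. That fits your annexin result, which measures death rather than proliferation. Good vehicle growth and the same result in two lots make faulty medium unlikely.

If you still have the dishes, keep them well humidified, mark some clusters and recount at days 12 to 14 and again around day 18 to 21. Score vehicle dishes before they overgrow. Continued enlargement indicates delay, although drug decay can contribute. Clusters that stay bright but static suggest arrest, while dark, fragmenting ones indicate delayed death. Count the clusters now as well, since a total near 120 would mean that about as many cells started dividing as in the vehicle.

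To measure survival itself, treat in suspension for your chosen period, wash twice and plate equal viable cell numbers in drug-free methylcellulose, at your usual density and three times that. Divide treated by vehicle plating efficiency, and account for any cells lost during treatment. You can also recover existing clusters by diluting the methylcellulose in warm medium, washing and replating. Regrowth shows reversible inhibition, whereas failure suggests a lasting loss of clonogenic capacity.

The drug may also act more strongly here than in suspension, because sparse cells are more vulnerable and the media can differ in serum, pyruvate and uridine. Compare cell counts in suspension, and if those cells grow normally, match the supplements and run a threefold dilution series down from your current dose. Vortex the drug thoroughly into the medium before adding cells.

For now, keep your cutoff and report no colonies of 40 or more cells at day 8 under continuous exposure, alongside the cluster counts.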